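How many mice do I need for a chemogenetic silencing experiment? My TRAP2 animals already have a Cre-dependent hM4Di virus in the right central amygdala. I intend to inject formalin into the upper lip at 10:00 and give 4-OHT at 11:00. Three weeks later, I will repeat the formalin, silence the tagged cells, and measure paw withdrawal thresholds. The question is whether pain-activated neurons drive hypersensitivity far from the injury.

Before calculating group sizes, change the 4-OHT injection to 15:00, because the delay determines which neurons you will silence. Scruffing a mouse and pricking its lip excite the central amygdala even without formalin. Those cells are likely to contain CreER at 11:00 and would then express hM4Di permanently. A threshold change could therefore reflect silencing of a handling circuit, and extra mice would not remove that ambiguity.

Expect a sham injection to add labeled cells even after a two-hour wait, but few after five hours. Formalin keeps the region active through that later period, when widespread sensitization is developing. You may lose cells involved only in acute pain, which is acceptable for your question.

The best delay is not firmly established. In reporter mice, test lip formalin and saline at both delays, and include a group given just 4-OHT. Select the schedule that leaves saline near that group and formalin well above it. Use an aqueous vehicle, since oil changes drug release. Then calculate sample size from your between-mouse threshold variability and the smallest effect you care about, retaining a saline-tagged behavioral control.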